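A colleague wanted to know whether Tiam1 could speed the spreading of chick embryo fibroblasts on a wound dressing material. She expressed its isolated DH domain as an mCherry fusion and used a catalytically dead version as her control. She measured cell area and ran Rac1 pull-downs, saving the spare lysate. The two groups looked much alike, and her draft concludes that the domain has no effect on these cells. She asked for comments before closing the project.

The conclusion depends on the mutant being inert, which has not been shown. Besides catalyzing exchange, the DH domain is the site through which active non-muscle myosin II binds and suppresses Dbl-family GEFs. Either fusion could take up that inhibitor and liberate the fibroblasts' own GEFs. Dead DH fragments can raise Cdc42-GTP, apparently in this way, so both groups may have changed together.

The essential revision is a fresh experiment that includes mCherry alone. She should report activation as the active-to-total GTPase ratio in each fragment group divided by that ratio in the mCherry group, and compare cell areas with the same control. A shared increase at matched expression would suggest that the fragment acts without its own catalysis.

She should measure both Cdc42 and Rac1, since fibroblasts may respond to GEF release differently from neurons. Serum exposure and collection times must be identical, because growth factors can loosen the complex. Beforehand, she should list the fragment's partners and predict a direction for each. Competition for substrates or activators points downward, and competition for inhibitors points upward.

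If activity rises, three further tests are warranted. First, she should immunoprecipitate an endogenous GEF with an antibody that recognizes the chicken protein outside DH, looking for less myosin IIB per unit recovered. Second, she should release GEFs independently with blebbistatin, beginning at 50 µM for 30–60 minutes. Third, since active Cdc42 can itself disrupt binding, she should see whether displacement persists under dominant negative PAK1 and whether depleting GEFs, perhaps several together, dampens activation.

Reports from different groups do not all agree, and a Cdc42 increase is not established for Tiam1 fragments. She should check that myosin holds appreciable GEF in cells grown on this material, because otherwise there would be little to release.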